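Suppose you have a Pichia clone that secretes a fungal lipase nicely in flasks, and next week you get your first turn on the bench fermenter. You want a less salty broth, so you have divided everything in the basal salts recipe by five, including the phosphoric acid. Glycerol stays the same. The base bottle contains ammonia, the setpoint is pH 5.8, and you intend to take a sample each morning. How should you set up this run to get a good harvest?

Put about 5 grams of ammonium chloride into each liter before you adjust the pH or add any cells. Yes, do it even with that ammonia bottle connected.

Why? The pump delivers ammonia only when there is acid to neutralize, and you just took out four fifths of the acid. Working in millimolar, multiply phosphoric acid by 1.1 and subtract KOH. That is your starting ammonium, about 70, where the original recipe gave about 350. Twelve grams of dry cells per liter contain that much nitrogen, and you will grow several times more. Nothing guarantees that the pump keeps up.

Without the extra salt, a culture like this can suddenly digest everything it has secreted. Tuesday's sample could look lovely and Wednesday's could be blank, and no late addition rebuilds a digested enzyme.

Perhaps starving cells release proteases. That is unproven, and the advice comes from experience with only a few related proteins, so check it for your lipase. Once the glycerol feed starts, sample every few hours for ammonium and reducing gels, and top up early if the reserve is running down.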